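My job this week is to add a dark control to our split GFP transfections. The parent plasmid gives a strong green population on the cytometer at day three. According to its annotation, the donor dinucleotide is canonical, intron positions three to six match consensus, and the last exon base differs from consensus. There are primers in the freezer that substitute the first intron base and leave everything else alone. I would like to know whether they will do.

The standard move is to change one donor base, which falls short when both flanks match consensus, because a transfected reporter can then stay substantially fluorescent. Our last exon base is already off consensus, however. That supplies one hit, and these primers supply the second, so I expect the ordinary single substitution to go dark. I will use them, verify the clone by sequencing, and run it beside the parent with a transfection marker. Once the marked cells read at background, as I would require of any new control, it is ready.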